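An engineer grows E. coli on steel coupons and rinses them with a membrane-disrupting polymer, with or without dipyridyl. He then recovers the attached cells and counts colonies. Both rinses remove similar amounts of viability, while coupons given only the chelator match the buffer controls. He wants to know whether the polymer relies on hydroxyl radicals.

Each coupon's loss reflects competing effects, so co-treatment killing equals polymer killing minus protection plus added harm. Equal counts therefore imply zero protection only if added harm is zero. Yet dipyridyl, harmless alone, can boost radical signal, DNA damage and death alongside membrane-active compounds. Findings are mixed, so he should check his polymer by measuring the radical probe hydroxyphenyl fluorescein in every condition, against unstained controls. Failed rescue stays inconclusive until chelation lowers that signal in polymer-treated cells. He should then cross-check anaerobically without chelator, where undiminished killing shows that reactive oxygen is unnecessary.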